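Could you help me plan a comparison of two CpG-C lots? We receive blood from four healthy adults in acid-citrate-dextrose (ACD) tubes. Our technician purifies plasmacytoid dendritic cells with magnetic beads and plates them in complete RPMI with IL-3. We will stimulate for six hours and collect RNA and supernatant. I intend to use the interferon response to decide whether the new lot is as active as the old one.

Interferon is the right readout for this experiment.

It becomes a doubtful choice when CpG-C goes directly into diluted ACD whole blood for six hours. There, both CpG-C and another oligonucleotide, ORN-8L, tend to drive IL-1/NF-κB transcription with little or no interferon signature, even though the small molecules R837 and R848 produce one. The sample matrix and the ligand's chemistry matter along with the receptor. Your cells, however, are purified and in culture medium before they meet the agonist. They are also the main source of the IFN-α that CpG-C elicits from isolated mononuclear cells, so you can follow the standard plan.

1. Divide each donor's cells equally among the wells, so that both lots are tested on the same preparation and plate.

2. Make matching dilution series of the two lots around your usual working concentration. This matters most, because a single saturating dose can hide a weaker lot.

3. Include an unstimulated well for each donor, and an R848 well to show that the cells can make interferon.

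4. At six hours, measure IFIT1, ISG15, MX1, and RSAD2 by qPCR. Measure IFN-α in the supernatant too, since those genes can plateau while secretion is still rising.

5. Subtract the reference gene's Ct from each target's Ct to get ΔCt. Subtract the donor's unstimulated ΔCt to get ΔΔCt, and calculate fold change as 2^(−ΔΔCt).

6. Compare the two dose-response curves within each donor. Accept the new lot if they agree within a margin set beforehand from your normal assay variation.

Reports on CpG responses differ among laboratories, especially for whole blood, so check with the first donor that your old lot gives a clear interferon response at this time point. Then run the remaining donors as planned.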